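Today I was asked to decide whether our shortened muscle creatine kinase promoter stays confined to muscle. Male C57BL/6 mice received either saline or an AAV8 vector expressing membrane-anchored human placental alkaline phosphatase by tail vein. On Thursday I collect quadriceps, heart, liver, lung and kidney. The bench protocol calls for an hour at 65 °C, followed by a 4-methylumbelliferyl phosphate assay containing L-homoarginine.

A mouse kidney that has never seen vector can still read high under this protocol, because endogenous activity can withstand both suppression steps. If I credit it all to the reporter, I could wrongly call the promoter leaky. The background's size is poorly documented, so my saline animals must supply it.

I need every organ from several of them, processed alongside the vector group. Before homogenizing, I must save pieces for whole-tissue and section staining, including saline tissue and a known positive. Placental phosphatase standards will turn my slopes into enzyme amounts, which I will express per milligram of protein. Net activity is then the vector mean minus the saline mean, organ by organ, with confidence intervals.

I will call kidney positive only if it exceeds saline and staining or reporter mRNA agrees. If both groups are similarly high and unstained, I will exclude it as background and say so.

Silent organs, particularly liver, need vector genome qPCR, since a promoter that never arrived was never tested. My conclusion will cover only intravenous AAV8 at this dose.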